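To map stress signalling after induced cell killing, fly biologists use a reporter gene. A long killing pulse followed by recovery can suggest that only survivors respond, probably because advanced cell death depletes the reporter.

Virologists count infected cells with a fluorescent reporter virus. Cells that it has fused and is killing can go dark while still attached, and are scored as uninfected. Both methods lose sight of their subjects where damage has gone furthest.

Exercise.

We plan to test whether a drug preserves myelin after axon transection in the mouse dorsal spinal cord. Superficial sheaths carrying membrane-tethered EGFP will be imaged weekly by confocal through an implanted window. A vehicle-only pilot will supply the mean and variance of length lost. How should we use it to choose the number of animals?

Solution. The calculation rests on a label staying detectable during degeneration. If it fades first, surviving material goes unrecorded, and replication only repeats the error. The equivalent of the dark, attached cell would be thinned sheath. In cortex, axon loss can leave bright pieces joined by dim membrane that two-photon detects but confocal can miss, probably owing to detection limits. In spinal cord this is only a suspicion, but it would inflate the loss available for the drug to prevent, and could leave the experiment too small.

First image degenerating and healthy sheaths by both modes in one session. If the bias is present, confocal should fall short only on the degenerating ones. In that case, run the pilot and experiment with two-photon excitation at 920 nm, count dim bridges as remaining sheath, and calculate animal numbers from those lengths.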